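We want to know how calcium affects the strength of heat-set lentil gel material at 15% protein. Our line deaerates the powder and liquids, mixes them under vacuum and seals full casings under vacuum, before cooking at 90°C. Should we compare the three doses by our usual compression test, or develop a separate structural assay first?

Use compression. I did pause, because a score misleads when groups differ in a second thing that feeds it. Disease genes, for instance, can look distinctively connected merely because they belong to particular biological functions.

With gels, that second thing is often bubbles. Calcium can lightly set a concentrated suspension, which then holds air through a short spin. Heat coarsens the bubbles and probably softens the gel, so one needs small-strain modulus and cut faces before blaming the network.

That sequence requires air in the mixture. Yours is removed beforehand and kept out through sealing, so early gelling has nothing to capture. Cut equal cores from independent batches at each dose, compress them at one temperature and speed, and read differences in hardness as differences in the gel material.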